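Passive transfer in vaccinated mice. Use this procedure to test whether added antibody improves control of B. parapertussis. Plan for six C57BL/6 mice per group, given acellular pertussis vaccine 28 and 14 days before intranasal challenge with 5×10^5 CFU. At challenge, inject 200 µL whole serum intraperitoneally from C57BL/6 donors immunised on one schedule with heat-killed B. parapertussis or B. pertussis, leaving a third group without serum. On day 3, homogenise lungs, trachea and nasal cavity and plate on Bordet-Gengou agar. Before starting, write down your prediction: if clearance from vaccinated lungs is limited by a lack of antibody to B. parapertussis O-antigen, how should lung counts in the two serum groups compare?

Let's start with what each mouse has at challenge. All three groups have vaccine-induced immunity to B. pertussis proteins, but B. parapertussis carries an O-antigen that hinders those antibodies from binding its surface. B. pertussis lacks O-antigen, so its donor serum adds mostly antibodies that face the same obstacle. Serum raised against B. parapertussis supplies antibodies to the O-antigen itself, which can opsonise the bacteria.

Now we ask what else goes in with 200 µL of whole serum. We are also transferring complement and other ordinary proteins, so comparison with the uninjected group is imperfect. Does that cancel between the serum groups? Both get the same volume from the same mouse strain, immunised on one schedule. To mislead us, one pool would need much more nonspecific antibacterial activity than the other, in recipients that already make their own complement. That is unlikely, and the B. pertussis serum group would reveal any substantial general serum effect.

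What doesn't fully cancel is the rest of the antibody repertoire, since the two species differ in more than O-antigen. We expect O-antigen to be a major protective target, so this leaves the predicted direction alone, but it limits attribution. To assign the benefit specifically to those antibodies, we would need serum depleted of them or raised against an O-antigen-deficient strain.

So we write down that day 3 lung counts should be clearly lower with B. parapertussis immune serum than with B. pertussis immune serum, plausibly by tenfold or more as a rough estimate. The B. pertussis serum group should stay close to the vaccinated group given no serum. The trachea and especially the nose may respond less, because circulating antibody controls the upper airway less effectively. The design can test that prediction as it stands.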